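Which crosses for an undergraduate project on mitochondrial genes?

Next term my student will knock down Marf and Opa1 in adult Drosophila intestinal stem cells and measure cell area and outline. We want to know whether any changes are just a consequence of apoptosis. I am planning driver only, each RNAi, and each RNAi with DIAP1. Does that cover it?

Measurements from your combined flies will reflect both the RNAi and the inhibitor. DIAP1 alone enlarges these cells, as known for one line with esgSu(H), and larger cells are more convoluted regardless of DIAP1. Either change could resemble a persisting phenotype.

Cross your DIAP1 line to the same driver without RNAi, and age, induce and image those flies with the rest. Only enlargement beyond theirs supports persistence, and a tie is inconclusive. For outlines, try comparing similarly sized cells alongside the all-cell analysis. Put that extra cross on your student's schedule.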